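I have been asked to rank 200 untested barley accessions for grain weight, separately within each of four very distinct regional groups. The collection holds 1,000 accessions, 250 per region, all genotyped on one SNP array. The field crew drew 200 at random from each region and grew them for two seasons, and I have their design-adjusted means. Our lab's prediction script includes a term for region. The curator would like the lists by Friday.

The usual approach is genomic BLUP with region as a fixed effect, checked by random cross-validation, and its flaw appears when the candidates belong to a population missing from training. A population factor can then discard information useful for ranking within that population, while fixed principal component slopes can extrapolate badly. Random folds would hide the damage, so I would want an intercept-only model tested on whole omitted populations.

Is that my position? Each region has 200 measured accessions, and my candidates are the random remainder of those same regions. Nothing is being predicted into a new population. Keeping or dropping the region term should barely change accuracy, and random folds resemble the real task.

I will run the script as it stands, fitting y = μ + region + u + e, with Var(u) = Gσ² and the relationship matrix G covering all 1,000 accessions. Then I will rank on predicted u within each region. Reports on structure terms are mixed, so I will check the held-out correlations region by region, as anyone reusing the script should.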